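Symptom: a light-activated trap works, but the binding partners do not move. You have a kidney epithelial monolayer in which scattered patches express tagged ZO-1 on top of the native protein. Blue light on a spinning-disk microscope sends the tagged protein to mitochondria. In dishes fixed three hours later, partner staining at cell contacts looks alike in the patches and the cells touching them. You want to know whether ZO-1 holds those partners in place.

Most people would first knock out native ZO-1, assuming that it has rescued the junctions. Keep that comparison, but change your sampling first. Knockout cells can adapt, whereas sudden trapping may break up complexes despite native protein. Partners can return within an hour, and touching cells may be disturbed too.

1. Fix as soon as the tagged protein clears, then hourly.
2. Measure cytoplasmic partner signal in equal circles that avoid membranes, moving outward cell by cell on every side of a patch. Average per dish, and take your reference where the profile reaches baseline.
3. Stain for the location of native ZO-1, because a normal blot cannot show that it is working.
4. Include dark, light-only and trap-without-target dishes.
5. Confirm any release by protease cleavage, checking that total partner, E-cadherin and actin are unchanged.

Such dominance is established only for Dishevelled in fly wings with one native gene copy. Test it for ZO-1 by varying the ratio of tagged to native protein.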